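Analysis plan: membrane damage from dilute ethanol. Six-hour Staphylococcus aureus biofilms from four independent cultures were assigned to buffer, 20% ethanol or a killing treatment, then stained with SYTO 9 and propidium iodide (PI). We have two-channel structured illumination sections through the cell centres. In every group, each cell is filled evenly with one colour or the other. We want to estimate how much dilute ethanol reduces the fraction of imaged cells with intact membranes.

We will use ordinary green and red counts. Such counts mislead when damaged cells apparently lose their nucleic acids but retain SYTO 9 at the perimeter, where PI does not displace it. Widefield images disguise the resulting rings as live cells, making green only a ceiling on survival and red a floor on damage. Our sections already resolve the interiors, and all green cells are filled. There are also no red shells to suggest extracellular staining. No correction or further imaging is needed.

1. Count green and red cells with the same thresholds across groups. Staining patterns vary among labs, so note each cell's filled appearance while scoring.
2. Calculate green/(green+red) for each biofilm, pooling its fields.
3. Confirm that buffer controls are mostly green and killed controls mostly red.
4. Subtract the ethanol value from the buffer value within each culture, and report the mean difference with a 95% confidence interval across the four cultures.

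We will describe the outcome as membrane integrity, since a claim about viability would require colony counts.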